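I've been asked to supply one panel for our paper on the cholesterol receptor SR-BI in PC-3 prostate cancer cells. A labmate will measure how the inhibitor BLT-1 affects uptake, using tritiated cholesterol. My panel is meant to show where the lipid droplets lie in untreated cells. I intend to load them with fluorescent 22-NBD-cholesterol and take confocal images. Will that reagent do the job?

NBD causes trouble when an unchanged signal is used to dismiss SR-BI. In intestinal Caco-2 cells given taurocholate micelles, it shows no response to BLT-1, even though uptake of a pyrene-tagged cholesterol drops by over half. Its uptake results also vary from lab to lab, which is why uptake assays need an in-house check.

My panel makes no claim about entry, though. I only need visible droplets, and in PC-3 cells NBD reaches them, whichever way it gets in. I'll stain with it as planned and book the confocal.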